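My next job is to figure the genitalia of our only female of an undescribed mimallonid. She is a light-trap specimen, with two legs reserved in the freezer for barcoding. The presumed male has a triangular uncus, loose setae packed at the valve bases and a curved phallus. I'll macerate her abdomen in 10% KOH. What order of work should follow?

Sacrificing a unique specimen's DNA would be most people's fear, but the frozen legs answer that.

I'm more concerned that she may carry something unattached that has to survive my manipulations. Tenuous associations give way during processing, and afterward look as though they never existed. I think of RNA–DNA hybrids going undetected at rapidly induced yeast genes, probably because they don't withstand DNA purification.

Here the disruptive step is extension. Female mimallonids can have pouches of apparently male-derived setae, and extending can dislodge most of them. The frequency is unknown, but I could discard them as debris and report empty pouches.

I'll begin with submerged dorsal and ventral stacks of the retracted terminalia, before brushing or flushing. Next I'll extend slowly, vial each side's contents, and compare their length, thickness and shape with his setae and hers. I'll repeat both views before cleaning and staining.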